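Two arginines are replaced in the usual lipid-binding mutant of the scaffold protein TKS5, and it no longer reaches endosomes. Only one replacement chiefly affects lipid binding. The other breaks a protein association that matters far more, so the pair makes lipids look essential.

Drug screeners use cells with scarce, truncated DNMT1, the enzyme that maintains DNA methylation, to find demethylating compounds. Other drugs also activate genes in these cells, with methylation unchanged, probably because the shortened enzyme is poor at bringing in fellow repressors.

In each, a tool trusted to impair one function has a second effect that is mistaken for the first.

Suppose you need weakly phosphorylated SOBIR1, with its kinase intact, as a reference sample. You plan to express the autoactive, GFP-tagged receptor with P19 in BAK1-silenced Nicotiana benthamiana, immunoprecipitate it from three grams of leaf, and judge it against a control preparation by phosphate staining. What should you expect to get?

Taking away a partner withdraws its physical presence along with its activity, and either loss can move the readout. Activation is the intended target here, as lipid binding and methylation were above. The additional loss is receptor yield. Expect a faint band, which could lead you to accept a dilute sample as a weakly phosphorylated one.

Although kinase-dead SOBIR1 accumulates well, BAK1 silencing reduces SOBIR1 protein. Lost stabilisation is plausible but unproven. Proceed as follows.

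1. Include unsilenced plants co-expressing a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y.
2. Start at OD600 0.5 per construct and 1 for P19.
3. Immunoprecipitate from equal total protein at about 40 hours, adjusting inocula if receptor amounts differ.
4. Stain with Pro-Q Diamond, then Sypro Ruby, and choose the preparation by its phosphate-to-protein ratio, with kinase-dead SOBIR1 as background.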